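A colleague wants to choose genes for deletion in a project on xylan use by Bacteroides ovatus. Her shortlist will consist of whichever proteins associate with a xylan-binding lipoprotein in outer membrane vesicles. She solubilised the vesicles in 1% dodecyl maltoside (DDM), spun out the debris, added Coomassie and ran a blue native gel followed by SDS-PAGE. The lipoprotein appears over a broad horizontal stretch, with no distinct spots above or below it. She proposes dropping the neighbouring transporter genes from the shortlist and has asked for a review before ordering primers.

The shortlist should wait, because this gel cannot show that the lipoprotein lacks partners. Subunits are recognised by their vertical alignment in the second dimension, and a complex that smears in the first can be missed even when abundant. The suspected cause is vesicle lipid. Once solubilised, it stays in the supernatant, so another spin or a desalting column is unlikely to help.

I recommend repeating the gel with extract washed on an ultrafilter, keeping everything cold.

1. Reserve some clarified extract as the untreated control.
2. Add 1.8 ml of native sample buffer containing 0.5% DDM to 200 µl of extract.
3. Transfer it to a 100 kDa regenerated cellulose unit. The cutoff matters, because tighter membranes accumulate DDM micelles, which are roughly 70 kDa.
4. Return it to 200 µl with short spins at about 3,000 × g, mixing gently between them. This speed and dilution are starting points.
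5. Wash a portion again, this time with 0.1% DDM.
6. Remeasure the protein. Immediately before loading, add Coomassie G-250 to about a quarter of the detergent concentration, which is 0.5 µl of 5% dye for 20 µl in nominally 0.5% DDM.
7. Run equal protein amounts after zero, one and two washes, and adopt the least washing that produces compact, aligned spots.

She should check the filtrate for her lipoprotein and look for new subcomplexes, which would suggest dissociation. Persistent smearing or a scarce complex would call for a glycerol gradient containing detergent, followed by gels of the fractions richest in the target.

The untreated control is important because support for washing is qualitative, comes from one species and includes no lipid measurements. Once the spots resolve, she can shortlist those that align with the lipoprotein. Until then, the transporter genes remain candidates.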